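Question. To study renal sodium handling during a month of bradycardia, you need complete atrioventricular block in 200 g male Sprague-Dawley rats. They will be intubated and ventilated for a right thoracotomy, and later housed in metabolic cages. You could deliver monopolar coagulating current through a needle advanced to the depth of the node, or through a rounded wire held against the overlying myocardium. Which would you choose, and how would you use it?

Model answer. Opening the chest raises the fear of lung collapse, but ventilation covers that in either case.

The real difference is that one electrode must be pulled out of tissue that it has just heated. Coagulated protein bonds to hot metal, so a buried instrument can bring part of its track away with it. In a wall that holds back blood, that opens a leak.

Here the wall is the heart of an animal with little blood to spare. The needle may give convincing block and then cause fatal hemorrhage as it leaves, so that few rats ever reach the metabolic cages. Its extra reach is also unnecessary, since experience with this node shows that a surface burn can block it for weeks.

I would therefore choose the wire, polished smooth and about 0.8 mm across. Width matters, because a 2 mm tip usually touches the aorta and causes fatal bleeding of its own. After retracting the right auricle with a cotton swab, I would find the fat pad at the aortic root and rest the tip between pad and aorta, neither piercing the muscle nor touching the vessel. I would apply 20 W for 5 seconds, repeating once if block was absent after a minute. Some laboratories do succeed with needles, so before starting the renal work I would check my choice in a pilot, counting rats alive and in block at four weeks out of all those operated on.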